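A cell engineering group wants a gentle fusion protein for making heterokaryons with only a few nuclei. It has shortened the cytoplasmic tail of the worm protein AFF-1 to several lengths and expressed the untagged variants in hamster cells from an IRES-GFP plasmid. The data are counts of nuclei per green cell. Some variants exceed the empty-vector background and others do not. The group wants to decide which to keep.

Suppose visible fusion requires activity per molecule multiplied by surface abundance to exceed a threshold. If a downstream cassette lowers abundance, strong variants still pass, while gentle ones drop below it. GFP is translated separately and can remain bright. A green, unfused well therefore cannot distinguish weak from inactive.

This mechanism is conjecture, but IRES-GFP can mask weak fusogens. It follows that each variant should be expressed untagged and without the cassette, beside its original plasmid, full-length AFF-1 and empty vector. Score them simultaneously and select from the cassette-free counts. Postpone tags, which could alter either factor.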